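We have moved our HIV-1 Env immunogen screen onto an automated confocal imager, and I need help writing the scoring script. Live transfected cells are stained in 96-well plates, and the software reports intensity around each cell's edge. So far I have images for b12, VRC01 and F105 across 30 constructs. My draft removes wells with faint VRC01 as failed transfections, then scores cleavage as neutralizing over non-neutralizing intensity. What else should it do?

Change the transfection filter first, because it can delete good immunogens. VRC01, b12 and F105 all need access to the CD4 binding site. When that site is shielded, richly expressed, cleaved Env can look almost blank, even with antibodies that neutralize its pseudovirus.

Image additional wells with 2G12 and PGT121, and accept either as evidence of expression. Add dilution series of PGT151, F105, b6 and 39F. Have the script subtract the matching mock edge intensity from every stain and divide by the corrected expression marker. Report each quotient in its own column, with boundaries taken from cleaved and uncleaved standards processed against that marker.

The script should pass bright PGT151 with faint F105, b6 and 39F, fail bright non-neutralizing staining, and flag expressed constructs that are faint for both as undecided. VRC01 and b12 should only annotate epitope access.

There are no established universal thresholds, so validate passed and undecided constructs against matched cleavage-defective mutants, and blot immunoprecipitated plasma membrane Env to see whether gp120 dominates over gp160.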